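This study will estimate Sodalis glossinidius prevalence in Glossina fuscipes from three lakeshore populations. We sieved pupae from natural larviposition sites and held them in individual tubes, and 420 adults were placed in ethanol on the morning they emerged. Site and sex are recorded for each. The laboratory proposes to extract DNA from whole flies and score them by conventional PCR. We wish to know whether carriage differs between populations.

Extract the whole flies as proposed. Tissue choice becomes a concern when trapped adults are screened for trypanosomes, because parasite DNA from a blood meal reportedly remains for up to eight days in abdomens and only 24 hours in heads. Although those timings are preliminary, such surveys are better served by the head plus proboscis, which yields Sodalis, T. vivax, T. congolense and even T. brucei. Our flies were preserved at emergence and never fed, so they contain no meal residue. Any Sodalis was inherited from the mother, and discarding the abdomen would only remove tissue in which it lives.

Each fly will be crushed, column-purified and tested for the chromosomal haemolysin gene, with extraction blanks in every batch. Negative extracts will undergo a tsetse PCR, and those that fail will be excluded. Apparent absence will be checked by qPCR, since conventional PCR misses low densities. Representative positives will be sequenced.

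We will report prevalence for each population with a 95% binomial confidence interval, and compare populations by logistic regression on site and sex.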